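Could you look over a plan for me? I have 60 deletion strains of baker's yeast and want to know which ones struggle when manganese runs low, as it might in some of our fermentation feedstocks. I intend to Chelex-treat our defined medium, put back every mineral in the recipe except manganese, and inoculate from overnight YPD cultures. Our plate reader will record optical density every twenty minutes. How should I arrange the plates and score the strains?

A quick run of that design could label useful genes dispensable. As little as 1 µM iron can rescue a mutant that handles manganese shortage badly. That evidence comes from one bacterial gene, so your plates must show whether it applies to yeast.

Prepare your base without manganese, iron or zinc, retaining the other required nutrients. Preculture overnight in it instead of YPD, which carries metals over. Dilute 1:100 into five conditions: base, 1 µM manganese, 1 µM iron, 1 µM zinc, and all three.

Pilot with wild type and, if possible, a known sensitive mutant. Should wild type barely grow, add the smallest supplement that permits measurement and confirm that the mutant remains impaired.

Before the plateau, divide each mutant's blank-corrected density by wild type's in the same condition. Select ratios below one in the base that approach one with manganese, even if iron also helps.

Since several metals are missing, test specificity independently. Delete the manganese importers and see whether the candidate's defect deepens relative to that importer-deficient parent.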